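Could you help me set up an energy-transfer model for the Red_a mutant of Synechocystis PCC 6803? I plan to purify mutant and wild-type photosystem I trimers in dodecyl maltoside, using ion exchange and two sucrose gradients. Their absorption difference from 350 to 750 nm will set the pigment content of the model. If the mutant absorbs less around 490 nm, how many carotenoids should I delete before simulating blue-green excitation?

Delete none yet. These preparations can retain unequal amounts of loosely bound carotenoid, and a wild-type excess produces a 350–520 nm dip even when the mutant keeps every structural carotenoid. Your model would inherit a false loss.

Save the initial spectra, run both samples through another 10–30% sucrose gradient at 242,832 × g for 12 hours, and remeasure the trimer bands. Expect the loose-carotenoid signal to largely disappear while the red chlorophyll difference barely changes. Fit the repurified spectra, and if the dip has gone, give both models the same carotenoids.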